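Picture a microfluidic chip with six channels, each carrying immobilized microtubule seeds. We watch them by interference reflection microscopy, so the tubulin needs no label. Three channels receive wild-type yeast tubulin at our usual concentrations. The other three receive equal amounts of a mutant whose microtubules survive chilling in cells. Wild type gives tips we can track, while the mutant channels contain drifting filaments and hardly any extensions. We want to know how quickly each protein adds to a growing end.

What should go into the next chip? You may be tempted to load more mutant, but those drifting filaments suggest that it already assembles in solution. Seeded growth is measurable only within a concentration window, whatever the optics, and this window may have moved downward.

So fill the channels with progressively diluted pure mutant, continuing well past the point where wild type stops growing. A third of the usual concentration may work. Wherever tips become trackable, measure several concentrations and fit rate against concentration as v = kC − b. The two proteins need not share any concentration, because you can compare their slopes, k, which reflect the apparent on-rates.

Only if every dilution fails should you mix mutant and wild type equally. Run that mixture beside pure wild type at identical totals, chosen so that half the total cannot support wild-type growth. Give one channel the largest wild-type half alone. If its seeds stay bare while the mixtures grow, the mutant is contributing. Those rates describe only the mixture, and since evidence for this fallback is thin, repeat it independently.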